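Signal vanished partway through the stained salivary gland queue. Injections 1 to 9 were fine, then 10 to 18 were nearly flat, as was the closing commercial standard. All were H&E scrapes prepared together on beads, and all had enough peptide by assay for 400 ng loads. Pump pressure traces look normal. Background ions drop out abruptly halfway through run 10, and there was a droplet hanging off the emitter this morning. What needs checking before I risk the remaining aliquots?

This looks like electrospray failure. Abrupt loss of background ions, normal pressure and a hanging droplet suggest that liquid is arriving but not spraying. The flat standard also points away from your preparation.

With the voltage off before touching the source, check these in order:

- The emitter may be fouled or damaged. Inspect it under magnification and replace it if you see deposits or chips. A dirty tip can stop spraying without raising pressure.
- The high-voltage contact may have failed. Reseat it and check the junction for leaks or corrosion. In the run 10 log, lost voltage suggests a supply or interlock fault, while steady voltage with collapsed current suggests the tip or contact.
- A bubble or shifted tip may have started the droplet. Remove the drop, purge, and restore the usual position and any source gas.

Once the spray holds through a blank gradient, run the commercial standard. If it stays flat with a new emitter, infuse calibrant. No signal there means checking the inlet capillary, then calling service.

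When the standard is back to normal, put the aliquots on the magnet, spin the supernatants at 16,000 g for 10 minutes and transfer them, since stray beads can foul tips. Try your most replaceable sample first, then repeat 10 to 18 with standards interspersed.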